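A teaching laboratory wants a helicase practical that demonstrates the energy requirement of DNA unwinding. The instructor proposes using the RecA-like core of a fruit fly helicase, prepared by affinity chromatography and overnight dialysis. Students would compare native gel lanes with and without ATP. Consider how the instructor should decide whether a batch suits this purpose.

Would unwinding without ATP establish contamination or ATP independence?

No. Wildcat Gp80's thioredoxin-tagged core does this in vitro, yet requires ATP after further dialysis, perhaps because co-purified nucleotide is removed.

What should be done if the fly core unwinds unaided?

Redialyze half in fresh buffer, keeping half equally cold. Use A260/A280 falling from about 1 to 0.6 as an approximate guide, then test equal concentrations with and without 4 mM ATP.

Which sample should the class receive?

If both halves now require ATP, either serves. If only the redialyzed half does, hand out that one.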